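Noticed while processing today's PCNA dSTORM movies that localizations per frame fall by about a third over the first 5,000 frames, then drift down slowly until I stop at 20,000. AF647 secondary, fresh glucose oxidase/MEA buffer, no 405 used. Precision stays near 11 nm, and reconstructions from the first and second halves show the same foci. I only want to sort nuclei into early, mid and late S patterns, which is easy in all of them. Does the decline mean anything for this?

No, not for sorting nuclei into S phase patterns. A drop of a third followed by a slow decline is normal for AF647 in MEA without 405 light, as the dyes settle into their dark state equilibrium and some gradually bleach. Precision is steady and both halves show the same foci, so I'm sampling the same structures throughout. Early, mid and late patterns depend on where foci sit across the nucleus, on a scale far coarser than 11 nm.

I can use today's movies as they are and keep the same settings. Since half a movie already shows the foci, 10,000 frames would probably do if I want more nuclei per session. The decline would only need attention if I later compared localization counts between nuclei, when I'd use the same frame range for all of them.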